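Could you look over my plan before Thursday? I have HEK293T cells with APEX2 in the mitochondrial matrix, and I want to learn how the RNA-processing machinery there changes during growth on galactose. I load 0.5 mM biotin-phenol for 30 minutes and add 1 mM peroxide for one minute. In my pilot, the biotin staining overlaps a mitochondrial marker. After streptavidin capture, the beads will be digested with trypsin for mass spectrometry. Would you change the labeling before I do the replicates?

The customary 0.5 mM biotin-phenol dose was established for tagging proteins, and it sacrifices yield when the molecule being captured is RNA. Someone extracting transcripts from limited cells should therefore start with 5 mM biotin-aniline. Your biology concerns RNA, but your beads go into trypsin, so what you measure is protein. Your conditions already suit that job, and I would proceed as follows.

1. Keep the 30-minute loading with 0.5 mM biotin-phenol at 37°C and the one-minute pulse.
2. Wash three times in quencher containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox, and include the quenchers during lysis.
3. Prepare at least three replicates per medium, with no-peroxide controls to identify naturally biotinylated proteins and bead binders.
4. Check that enzyme expression, localization and overall labeling are comparable in glucose and galactose. A streptavidin blot is a suitable labeling check here, because it reports the same molecules you will analyze.
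5. Load equal protein amounts onto the beads, wash stringently, digest and compare the two media.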